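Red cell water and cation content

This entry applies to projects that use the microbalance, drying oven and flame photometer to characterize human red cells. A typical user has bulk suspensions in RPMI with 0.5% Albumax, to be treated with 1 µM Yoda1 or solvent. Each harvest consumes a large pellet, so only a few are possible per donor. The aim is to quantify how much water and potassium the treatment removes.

1. **Reserve pellets for 6 and 24 hours first.** At 37 °C in this medium, water loss takes about 6 hours to become detectable, whether by weighing or by osmotic fragility. Spending all the cells on early harvests risks a false negative.
2. **Use the remainder at 0.5 and 3 hours.** Expect these to resemble solvent controls. Pair every harvest with the same donor's control, since cells can drift during incubation.
3. **Include a 30-minute treatment in buffered saline with 2 mM calcium.** The same dose dehydrates cells quickly there, which distinguishes a slow response from inactive drug.
4. **Weigh each pellet, dry it to constant mass, and reweigh.** Water content is (wet mass − dry mass)/dry mass. Correct for trapped medium, which otherwise counts as cell water.
5. **Measure both potassium and sodium in parallel pellets.** Water follows net cation loss, so falling potassium alone does not establish dehydration.
6. **Pilot the schedule with one donor.** Evidence for the delay is sparse, and fresh cells, added calcium or higher doses could alter it.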